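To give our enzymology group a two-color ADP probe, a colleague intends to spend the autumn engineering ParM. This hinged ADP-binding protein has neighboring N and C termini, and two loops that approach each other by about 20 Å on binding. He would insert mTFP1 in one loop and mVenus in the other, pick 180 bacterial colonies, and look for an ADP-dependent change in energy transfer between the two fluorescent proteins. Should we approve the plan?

Approve it once half of those colonies are assigned to fusions at the termini. In ParM, that arrangement gives a working sensor and more candidates in bacterial screening than insertion into the two closing loops. Energy transfer depends on orientation as well as separation, so travel alone is an incomplete guide. Rotation of the fluorophores could explain the terminal response, but so could a small change in distance.

He should build both libraries with the same fluorescent protein pairs and screen 90 clones from each, with and without ADP at fixed pH. The lysates need desalting, since nucleotides from the bacteria can saturate a sensor. A hit is a clone whose donor and acceptor peaks repeatedly move in opposite directions. He should then purify the best and retest them beside a mutant unable to bind ADP, repairing the assay first if that mutant responds.

The terminal ParM sensor raises its donor-to-acceptor ratio by only about 10% at most in solution, so small changes deserve attention. He should pursue the loops if they respond better, and otherwise optimize the terminal linkers.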